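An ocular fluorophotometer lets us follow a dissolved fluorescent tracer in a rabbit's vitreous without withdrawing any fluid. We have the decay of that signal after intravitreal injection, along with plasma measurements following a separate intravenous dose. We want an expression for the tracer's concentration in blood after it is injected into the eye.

Fading fluorescence records departure: dA/dt = −k1·A. Tracer that has departed but not reached blood forms a pool B. With first-order emptying, dB/dt = k1·A − k2·B, so the intravenous model's input is k2·B. This input peaks at ln(k2/k1)/(k2 − k1), or 1/k1 for equal rates, potentially moving a 2-hour plasma peak to 10–24 hours.

Findings are mixed, and some compounds peak early. Therefore, simulate both direct input and k2 near k1, then check by sampling plasma densely from the first hour through three vitreal half-lives. Fit k2 to those samples, holding vitreal and systemic rates fixed.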